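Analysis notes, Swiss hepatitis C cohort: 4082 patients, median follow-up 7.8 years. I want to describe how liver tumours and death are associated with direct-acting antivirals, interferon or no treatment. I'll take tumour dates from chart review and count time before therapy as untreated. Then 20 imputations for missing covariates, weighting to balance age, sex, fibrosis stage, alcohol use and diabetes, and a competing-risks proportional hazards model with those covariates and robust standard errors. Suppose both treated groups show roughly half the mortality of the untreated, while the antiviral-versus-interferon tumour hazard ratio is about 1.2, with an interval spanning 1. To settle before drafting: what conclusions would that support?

Let's draw the three groups and ask what separates them besides treatment. We have counted the wait for therapy as untreated, so treated patients get no credit for simply surviving until their prescription.

Could the weighting manufacture a difference? It could if a few unusual patients carried enormous weights and also had events. But these are ordinary confounders, and with pretreatment values and reasonable overlap, weighting should reduce bias. Including them again in the outcome model doesn't correct them twice. Nothing here suggests that weights produced a twofold mortality gap, and the weight distribution and balance table will show any instability.

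What won't necessarily cancel is selection and era. Untreated patients may have more active drug use or serious illness, which could explain an appreciable part of their mortality. Interferon went to people fit enough to tolerate it, whereas direct-acting antivirals arrived later, reached sicker patients and have shorter follow-up. Fibrosis stage captures much of that, but misses severity within cirrhosis. A leftover 20% difference in tumour hazard could easily arise this way. That limits causal interpretation, but our stated aim is to describe associations.

We can therefore write that both treatments were associated with roughly half the mortality of no treatment after adjustment for measured covariates, and that we detected no clear difference in tumour occurrence between antivirals and interferon. We should give the 1.2 with its interval, since it establishes neither excess risk nor equivalence, and the upper limit shows how much harm remains compatible with the data. We should also state whether the hazards are cause-specific or subdistribution hazards. We can't say that treatment itself halved mortality, and any claim about tumours relative to no treatment needs that comparison's own estimate.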